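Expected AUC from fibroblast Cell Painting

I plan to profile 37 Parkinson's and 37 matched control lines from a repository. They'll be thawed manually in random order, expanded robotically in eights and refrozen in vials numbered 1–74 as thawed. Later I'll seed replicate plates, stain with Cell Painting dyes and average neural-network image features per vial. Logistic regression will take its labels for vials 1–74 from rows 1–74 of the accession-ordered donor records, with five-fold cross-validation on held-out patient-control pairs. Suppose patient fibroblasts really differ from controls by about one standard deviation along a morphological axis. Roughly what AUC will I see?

I'll start with what the biology allows. Two similarly spread normal distributions one standard deviation apart give an AUC of about 0.76 if I already know the right axis. Learning that axis from many features and only about 59 training donors would cost something, so I'd hope for roughly 0.6 to 0.7 with correct labels.

Could some lines have been misidentified during banking or expansion? A couple of wrong disease labels among 74 would lower that ceiling by only about 0.01 to 0.02. Nearly half would have to be wrong to erase the signal, which is far beyond occasional handling mistakes.

But when I trace the labels through this procedure, I find an error of just that size. The lines are thawed in random order, and the new vials are numbered as thawed. The labels come from records in accession order. Vial 12 therefore holds the twelfth line thawed but receives the diagnosis of the twelfth donor accessioned. I'd expect only about one vial to meet its own record, and about half to receive the right diagnosis by luck. Each labelled class will be a roughly even mixture of patients and controls, and the supposed matched pairs will be scrambled too. Replicate plates and cross-validation inherit the same mapping, so the analysis will run without any obvious sign of trouble.

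As written, I expect an AUC of about 0.5, with chance variation of roughly 0.4 to 0.6, even though the morphological difference is real. I'd record each accession ID against its new vial number at thawing, then join diagnoses and pairs by that ID. If the vials already exist, the thaw log can restore the mapping, or genotyping against the source material can if there is no log. With that corrected, roughly 0.6 to 0.7 is reasonable, and no images need repeating.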